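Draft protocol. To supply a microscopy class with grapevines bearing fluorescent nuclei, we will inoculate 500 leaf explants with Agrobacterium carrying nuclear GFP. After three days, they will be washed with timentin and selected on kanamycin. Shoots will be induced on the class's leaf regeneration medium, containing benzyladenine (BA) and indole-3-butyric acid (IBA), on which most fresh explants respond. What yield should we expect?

Comments. The medium earned its reputation on an easier task, and results from unstressed material can overstate what treated, selected cells will do. Fresh explants say little about infected ones on kanamycin, so you may get glowing callus and no plants. In one cultivar, additional IBA doesn't help, but indole-3-acetic acid (IAA) does, for unknown reasons. Even then, expect plants from 2% of explants at most. Revise as follows.

1. Re-screen the medium on inoculated explants under selection, comparing IAA with a small control on your IBA recipe.
2. Try 2.5 mg/L BA with 0.4 mg/L IAA, a tentative optimum, and also with 0.3 and 0.5 mg/L, using about 150 explants each.
3. Maintain every combination from preculture through shoot formation.
4. Keep the medium giving the most independent fluorescent shoots per inoculated explant.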